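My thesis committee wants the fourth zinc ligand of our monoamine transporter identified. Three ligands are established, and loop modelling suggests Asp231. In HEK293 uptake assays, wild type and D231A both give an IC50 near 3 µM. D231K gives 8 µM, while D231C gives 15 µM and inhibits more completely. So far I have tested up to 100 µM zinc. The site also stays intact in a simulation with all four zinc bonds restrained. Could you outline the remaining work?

Plan around the unchanged D231A curve, because it suggests that you may have the wrong residue. Some sites survive losing a ligand, but D231K and D231C do not show that yours is one. Lysine can work at long range, cysteine can form a new contact, and an IC50 is not a binding constant.

1. **Reopen the search.** Locate Asp231 and alternative candidates in models of different conformations. Note each residue's domain and access to water.

2. **Test the alternatives.** Mutate each to alanine. Where that is silent, use lysine to probe repulsion, cysteine to probe geometry and glutamate in place of aspartate to probe length. A wholly silent series strengthens exclusion, whereas modest shifts do not establish contact.

3. **Check the proteins.** Interpret only mutants with adequate surface expression and uptake. Bulky histidine substitutions may fail here.

4. **Extend the titrations.** Cover submicromolar to millimolar zinc. Run wild type alongside a mutant missing an essential ligand, which defines background inhibition.

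5. **Fit one and two components.** For two, use v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). The ratio v/v0 is uptake relative to zinc-free cells, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report K1 and f, since potency can fall as inhibition deepens. If one component suffices, use the background control to distinguish a lost site from complete inhibition through it.

6. **Repeat the simulation without imposed zinc bonds.** Enforced geometry cannot confirm itself, and even unrestrained stability would not prove coordination.

7. **Seek a zinc-bound structure.** It captures only one state, but it outweighs a modelled loop.

This advice rests on limited evidence that labs dispute, so test it by comparing each candidate's zinc distance with its mutant behaviour. Meanwhile, tell your committee that inhibition does not require the Asp231 side chain and that the fourth ligand remains unassigned.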